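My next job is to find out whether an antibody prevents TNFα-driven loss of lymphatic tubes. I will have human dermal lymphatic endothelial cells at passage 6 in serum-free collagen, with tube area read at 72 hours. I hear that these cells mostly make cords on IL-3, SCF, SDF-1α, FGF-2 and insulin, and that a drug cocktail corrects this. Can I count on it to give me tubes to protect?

Yes, I can. The cocktail works for human dermal lymphatic cells at passages 3–9 in collagen I through 72 hours, which covers my experiment. Without it, even my unchallenged wells would hold mainly cords that seem to disintegrate, leaving the antibody little to save.

As soon as the gels have set, I will give the five factors together with forskolin, SB239063 and tubacin at 10 µM each and IBMX at 100 µM. That produces branching networks with open lumens by the second or third day.

At 48 hours I will renew everything and add 10 ng/mL TNFα with either the test antibody or an isotype control, leaving other gels unchallenged. TNFα causes regression within a day despite the drugs, so I have no need to withdraw them. My positive regression control will combine that TNFα dose with 10 ng/mL IFNγ and 1 µg/mL thrombin.

A day later I will fix, verify lumens in CD31 confocal sections, and measure toluidine blue-stained tubes at preset positions. Every arm gets all four drugs from its first feed.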